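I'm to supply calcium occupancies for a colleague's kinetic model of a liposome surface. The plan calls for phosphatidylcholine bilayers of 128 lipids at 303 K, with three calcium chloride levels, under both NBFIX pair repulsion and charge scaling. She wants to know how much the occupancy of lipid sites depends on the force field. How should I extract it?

My first thought is to integrate the density peak at the headgroups, but that would turn "found there" into "attached there". Any readout that merges members with bystanders inflates membership. Flattened images of an epithelium do this: stray cells resting on top get scored as part of the sheet until someone looks from the side.

My bystanders would be hydrated ions, since water runs among the headgroups. NBFIX discourages calcium from touching lipid oxygens without necessarily moving it to another depth. On this lipid, then, the profiles can look alike although NBFIX binds far less. I'd hand over inflated occupancies and wrongly tell her that the force field hardly matters.

So I'll count calcium within 0.325 nm of any phosphate or carbonyl oxygen, once per ion per frame, and report the average per lipid. I'll plot that against each run's measured bulk concentration, since unequal binding leaves unequal amounts in solution. Should she want phosphatidylserine too, I'll add the carboxylate oxygens and leave open which model binds more.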